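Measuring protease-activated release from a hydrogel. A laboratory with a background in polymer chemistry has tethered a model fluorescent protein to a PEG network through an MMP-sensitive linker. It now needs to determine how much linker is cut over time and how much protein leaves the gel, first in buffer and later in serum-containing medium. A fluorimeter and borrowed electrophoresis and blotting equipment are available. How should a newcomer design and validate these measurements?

Measure release by supernatant fluorescence and cleavage by a separate assay, because cut protein can remain trapped in the gel.

Start with soluble PEG-linker-protein conjugate and 10 nM active MMP at 37 °C in 50 mM Tris, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35, pH 7.5. Proenzyme needs activating first. Stop samples with 20 mM EDTA and follow the size shift by SDS-PAGE. Check that free protein keeps its fluorescence under these conditions.

Next, wash 50 µL gels until leaching stops and incubate triplicates in 1 mL. Sample at 0, 1, 2, 4, 8, 24 and 48 hours, correcting for volume replaced. Include no enzyme, enzyme plus GM6001 inhibitor and a noncleavable linker. Untethered protein in a gel reveals the diffusion delay.

For cleavage, stop separate gels at each time with EDTA and wash out the freed protein. Released plus washed-out protein, divided by loading, estimates the fraction cut, assuming one tether per protein. Digest the remainder with collagenase and aim for 90 to 110% total recovery.

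In serum, use phenol red-free medium, standards in that medium and a serum-only control, since serum has its own proteases while its alpha-2-macroglobulin inhibits MMPs. Blot for the fluorescent protein to confirm the product's size, because fluorescence cannot show where the cut occurred. Free protein and conjugate may not give equal blot signal per molecule, so if you want a fraction cut from the bands, first calibrate with equal amounts of uncut and fully digested soluble conjugate on the same membrane.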